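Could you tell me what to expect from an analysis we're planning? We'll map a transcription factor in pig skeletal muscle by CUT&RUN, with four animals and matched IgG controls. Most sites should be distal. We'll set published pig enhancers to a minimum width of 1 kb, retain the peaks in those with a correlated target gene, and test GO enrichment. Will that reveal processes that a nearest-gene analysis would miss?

Background cutting in open chromatin is the usual concern with CUT&RUN, but your matched IgG samples give you a control for it.

What catches my attention is that a genome-wide measurement will be trimmed to fit an existing inventory. An inventory still being compiled can vouch for what it lists, but says little about what it omits. Using it to exclude things throws away good evidence along with bad.

Your inventory is the set of pig enhancers with known partners. It may uncover a few targets beyond the neighboring gene, but every functional site outside it will be lost. I suspect that you'll recover the factor's functions no better than by proximity, and might wrongly dismiss some of them. That is how human maps behave, though I can't promise the same for pig.

The remedy in human data is to use links where available and assign all other peaks to the nearest start site, and I'd do that here. I'd also remove the 1 kb minimum. It is a separate, practical finding that original enhancer boundaries do better far more often than extended ones. Run the enrichment with a correction for assigned sequence length. To find out whether the advice transfers, take whatever pig peak sets exist for well-characterized factors, and compare your planned map, the completed map and nearest-gene assignment on each. If it does, the completed map should give the highest F1 against those factors' own GO annotations.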